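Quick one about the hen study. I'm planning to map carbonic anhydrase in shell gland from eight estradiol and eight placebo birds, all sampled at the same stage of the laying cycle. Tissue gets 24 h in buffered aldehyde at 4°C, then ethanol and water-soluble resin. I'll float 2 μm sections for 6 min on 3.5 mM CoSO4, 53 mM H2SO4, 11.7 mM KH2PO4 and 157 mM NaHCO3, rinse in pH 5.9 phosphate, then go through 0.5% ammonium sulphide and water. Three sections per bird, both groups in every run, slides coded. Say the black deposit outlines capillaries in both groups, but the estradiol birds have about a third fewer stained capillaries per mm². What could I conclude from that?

You could conclude that estradiol lowered the density of shell gland capillaries with detectable carbonic anhydrase activity by about a third at that stage of the cycle, provided the difference holds with the bird as the unit, eight against eight.

Your mixture is a Hansson-type medium. The enzyme speeds CO2 loss from the floating section, the local pH rises, and a cobalt salt precipitates, which sulphide then turns black. I did wonder about cobalt binding or precipitating without the enzyme, but six minutes is a short incubation, and the pH 5.9 rinse removes loosely held cobalt. Spontaneous deposit tends to give diffuse or scattered background, whereas you have outlined capillaries, an expected site for this enzyme. To create your difference, an artefact would have to pick out capillaries and do so differently by treatment, despite identical fixation and shared runs. That is unlikely enough that I would accept the staining as enzyme activity. A section with about 10 μM acetazolamide is the usual confirmation for the write-up.

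Keep the wording to stained capillaries per mm², because that is what you counted. The fall could reflect fewer vessels, vessels whose activity dropped below detection, or the same vessels spread through more glandular tissue. Counting unstained capillaries and measuring mucosal area on adjacent counterstained sections would separate those. It doesn't mean that total enzyme activity fell by a third, since the stain isn't proportional to activity.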